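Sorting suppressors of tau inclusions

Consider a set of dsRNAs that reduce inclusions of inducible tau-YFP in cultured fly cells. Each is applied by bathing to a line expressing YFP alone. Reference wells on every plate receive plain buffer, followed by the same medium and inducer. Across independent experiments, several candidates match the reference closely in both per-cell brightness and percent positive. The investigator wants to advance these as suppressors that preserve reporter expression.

Matching a reference can mislead when that reference is itself a dsRNA. A sequence from a foreign gene may silence a host gene through a short match and depress the reporter, making equally depressed candidates look harmless. Such a control must be compared with untreated cells and a second, unrelated dsRNA.

Here the reference wells received only buffer. They contain no sequence that could silence anything, so they already supply the neutral signal, and the ordinary reading is right.

Divide each candidate's per-cell brightness by that of the buffer wells on its plate, and calculate a confidence interval across experiments. Keep candidates whose loss lies within the tolerance, which should be smaller than the drop that alters inclusions in an inducer titration. No correction factor applies, and a ratio of 0.96 means an estimated loss of 4%.

The investigator can therefore advance the matching candidates. As with any RNAi hit, the next step is to confirm each with a non-overlapping dsRNA.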